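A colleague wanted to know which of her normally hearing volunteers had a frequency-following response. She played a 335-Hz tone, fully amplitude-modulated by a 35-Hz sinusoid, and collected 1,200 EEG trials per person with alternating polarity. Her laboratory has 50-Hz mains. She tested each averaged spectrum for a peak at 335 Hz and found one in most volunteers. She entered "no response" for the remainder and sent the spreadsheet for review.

Rescore every volunteer, accepting a response at either the carrier or an uncontaminated sideband. This sound contains 300, 335 and 370 Hz, and phase locking to any of them is a frequency-following response. Although each sideband is 6 dB weaker than the carrier, a healthy listener can have a detectable peak there and none at the carrier. Her current test would miss that person.

1. Settle the targets from the stimulus and the mains frequency. The 300-Hz sideband coincides with a mains harmonic, which leaves 335 and 370 Hz. Keep the carrier, because many responders lack a detectable sideband. Treat the 35-Hz envelope response as a separate question.
2. Form a time-domain average for each polarity and take their difference, since their sum cancels both targets.
3. Transform an unpadded segment containing whole cycles of both frequencies, such as one second.
4. At each target, divide the power by the mean power of 20 nearby bins, skipping mains harmonics and other response frequencies. The null distribution is F(2, 40) if the local noise is flat.
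5. Test each at 0.05/2. A volunteer responds if either ratio exceeds 4.05. This rule also applies to those who passed originally.
6. Run the entire rule on equally many silent epochs to estimate false positives. Record with the earphone tube clamped as well, because stimulus leakage also has sidebands.

The revised spreadsheet should show which frequencies passed. A peak at 370 Hz alone is evidence of phase locking and is compatible with normal variation. Where neither passes, she should review noise and trial count and write "not detected," without inferring impairment.

She should expect few entries to change, and possibly none. Evidence on the size of the gain is thin, and a missing carrier peak may partly reflect noise. Repeating the sideband-only recordings would show whether the pattern holds.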